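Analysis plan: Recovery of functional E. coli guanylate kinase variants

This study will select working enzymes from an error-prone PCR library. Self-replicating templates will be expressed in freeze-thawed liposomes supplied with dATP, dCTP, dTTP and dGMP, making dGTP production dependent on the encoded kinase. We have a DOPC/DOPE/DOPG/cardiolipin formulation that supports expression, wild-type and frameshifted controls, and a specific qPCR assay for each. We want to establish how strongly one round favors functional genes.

The primary analysis will ask whether frameshifted DNA replicates more when producer liposomes are nearby. Good expression does not establish product retention. Guanine nucleotides may pass between liposomes despite being charged, so even single-template loading can reward inactive genes.

1. **Membranes.** The starting candidate will contain 30 mol% cholesterol to tighten lipid packing. Each 10 mg will comprise 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol. The comparator will contain the four phospholipids at 50/36/12/2 mol%.

2. **Samples.** Each control will be encapsulated separately. For both membranes, independent replicates will include wild type alone, frameshift alone and a 1:1 mixture, all with external DNase. Populations will be combined only after their last thaw, so that shared compartments do not confound the result.

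3. **Amplification.** For each template, we will calculate A = E^(Ct_start − Ct_end), taking the per-cycle amplification factor E from its standard curve.

4. **Outcomes.** A higher frameshift A in the mixture than alone will indicate cross-feeding. Enrichment will be A_active/A_inactive within the mixture. A ratio taken from the unmixed tubes could overstate it.

5. **Decision.** We will adopt the membrane with the highest enrichment that yields enough active DNA for recovery. If cross-feeding remains substantial, we will try diluting or sequestering escaped product and repeat the comparison.

6. **Validation.** We will then encapsulate premixed controls. A fall in enrichment will suggest co-encapsulation and prompt a lower DNA concentration. The library will undergo several rounds, each expected to multiply the active-to-inactive ratio by approximately the validated enrichment.

Support for this formulation is limited to one enzyme at one cholesterol level, and we expect only partial suppression. The optimum is unknown. Because the assay measures replication, any leakage will be reported as an inference.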